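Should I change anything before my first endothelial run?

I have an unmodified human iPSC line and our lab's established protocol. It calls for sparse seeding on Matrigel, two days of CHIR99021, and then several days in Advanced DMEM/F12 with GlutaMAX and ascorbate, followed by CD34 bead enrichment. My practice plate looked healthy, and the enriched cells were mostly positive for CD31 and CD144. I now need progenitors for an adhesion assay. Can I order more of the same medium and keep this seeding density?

Best answer: The usual approach is to seed sparsely and feed Advanced DMEM/F12, and its flaw appears when people carry it over to differentiation driven solely by doxycycline-inducible ETV2. In that setting, it can leave most cells without endothelial markers. The medium contains insulin, which lowers purity during ETV2 induction, although insulin is not the whole explanation. Those cultures should start nearly confluent and receive three days of doxycycline in plain DMEM/F12, at the cost of any net growth.

Your line is unmodified, however, and CHIR99021 takes it through mesoderm. You have no ETV2 transgene to induce, and you are using these conditions for the job they were developed to do. Switching to crowded wells and plain medium would disturb a working protocol for no good reason.

Order the same medium, keep your established density and CHIR99021 dose, and enrich with the beads as planned. A mixed population before enrichment is normal for this route. Stain a sample of each enriched batch for CD31 and CD144, count the viable cells, and set up your adhesion assay.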